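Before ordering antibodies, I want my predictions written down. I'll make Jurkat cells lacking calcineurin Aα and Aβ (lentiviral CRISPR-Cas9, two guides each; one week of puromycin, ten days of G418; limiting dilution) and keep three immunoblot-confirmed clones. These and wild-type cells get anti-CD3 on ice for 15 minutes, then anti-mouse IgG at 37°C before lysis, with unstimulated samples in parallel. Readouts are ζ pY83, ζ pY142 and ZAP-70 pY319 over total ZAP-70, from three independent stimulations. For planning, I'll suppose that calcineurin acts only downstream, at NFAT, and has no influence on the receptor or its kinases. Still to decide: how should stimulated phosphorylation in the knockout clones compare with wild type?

I'll start from the order of events. Cross-linking CD3 lets Lck phosphorylate ζ, which recruits ZAP-70 for phosphorylation at Y319. All of this takes seconds to minutes and precedes NFAT. If calcineurin has no influence on the receptor or its kinases, removing it leaves that sequence intact, so any difference would have to come from how the cells were made.

Could Cas9 have cut something else? With four guides and sustained lentiviral expression, some unintended edits are possible. To change my prediction, though, they would have to disrupt one of the fairly few genes controlling these phosphorylations, usually on multiple alleles, and do so across the clones. Shared guides make a recurring hit conceivable, but with reasonably specific guides it is unlikely. The antibiotics will be long gone by the time the clones have expanded.

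I take cloning itself more seriously. Jurkat cultures are heterogeneous, particularly in surface CD3, and limiting dilution can capture a low-expressing cell. Such a clone could respond much more weakly whatever its calcineurin status, and dividing by total ZAP-70 would not correct that. Still, this should produce scatter or an odd clone more readily than a matching defect in three independent ones. I would check surface CD3 by flow cytometry when choosing clones and treat the clone as the unit of comparison, since restimulating it only repeats its quirks.

My written prediction is that stimulated ζ pY83, ζ pY142 and ZAP-70 pY319 will be about the same in the knockouts as in wild type, with ratios near one, some variation between clones and a clear rise over unstimulated samples in both. A consistent reduction in CD3-matched clones, reversed by restoring calcineurin A, would tell me that the downstream-only assumption is wrong.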